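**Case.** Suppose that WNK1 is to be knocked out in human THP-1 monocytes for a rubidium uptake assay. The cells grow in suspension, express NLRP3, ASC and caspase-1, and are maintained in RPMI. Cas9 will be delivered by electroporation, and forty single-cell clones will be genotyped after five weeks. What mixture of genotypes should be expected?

**Analysis.** Many generations separate making the genotypes from counting them. Over such an interval, even modest differences in survival reshape a population. Streptococci grown in defined medium, for example, can become enriched for regulatory mutants within a few overnight cultures, possibly because fatty acids are missing.

The cells with the advantage here may be those retaining WNK1, which limits the ion loss that activates NLRP3. Nulls could then be much rarer than cutting efficiency predicts, and good guides might be discarded.

In immortalized mouse macrophages, an intact inflammasome appears to select against Wnk1 nulls, probably through pyroptosis, whereas lines lacking NLRP3, ASC or caspase-1 give about one null in five clones. For THP-1 this is only a suspicion, and that frequency may not transfer. Edit an ASC-deficient derivative alongside the parent, confirm similar early editing, and screen 30–40 clones from each by sequencing and immunoblotting. If the barrier applies, nulls should come mainly from the derivative. Use those for the uptake assay, with controls from the same background.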